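An ingredient added only to support a process can end up controlling it, because a slight chemical tendency becomes a large effect when enough molecules share it.

Chemists often use pyridine as the solvent when joining a sugar to an alcohol through phosphate. With reactive sugars, the solvent itself can attack, converting starting material into an unwanted salt. The remedy is lutidine, a bulkier relative that is less able to join in.

Protein scientists add the mild detergent CHAPS to keep their samples dissolved. Yet a protein can melt at a much lower temperature in such a buffer, probably because detergent clings to the greasy surfaces exposed by unfolding. In both cases, the suspect is something listed among the routine conditions.

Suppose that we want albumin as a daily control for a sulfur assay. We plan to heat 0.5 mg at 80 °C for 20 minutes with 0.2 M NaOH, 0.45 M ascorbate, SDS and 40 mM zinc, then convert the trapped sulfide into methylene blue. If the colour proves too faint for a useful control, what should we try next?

It is tempting to add more ascorbate, since it is supposed to free the sulfide by reduction. But like the solvent and the detergent, it is present in vast excess, and its helpfulness has been assumed. In fact, it sharply cuts the yield under these conditions, so a good control protein could be rejected as sulfur-poor. Nobody has established why, and neither comparison supplies a mechanism.

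Unlike a solvent, ascorbate needs no replacement, because alkali alone releases the sulfide. Leave it out. Mix the albumin with 0.2 M trisodium phosphate, which gives steadier results than NaOH, 0.12 M SDS and about 40 mM zinc acetate. With the zinc already in the capped tube, shake at 95 °C for a full 45 minutes, and expect about 270 µmol of sulfide per gram.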